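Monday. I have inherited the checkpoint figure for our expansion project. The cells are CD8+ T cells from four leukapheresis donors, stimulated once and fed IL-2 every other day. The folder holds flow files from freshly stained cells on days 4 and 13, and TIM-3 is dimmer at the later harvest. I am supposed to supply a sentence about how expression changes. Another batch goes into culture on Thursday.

Writing "older effectors lose TIM-3" today could get the direction backwards. The antibody only reached the outside of those cells, and late effectors can accumulate TIM-3 inside while displaying less. So far I can only claim that surface staining fell.

Thursday's batch needs two tubes per donor per harvest. After fixable viability dye and CD8, I'll saturate both with anti-TIM-3 on ice, wash, fix, permeabilize and block. Only one gets a second round of that conjugate, making it my total, T. The other gets buffer and remains my surface value, S. I'll subtract matched fluorescence-minus-one backgrounds from the medians, then divide day 13 by day 4 separately for S and T. If S drops while T climbs, my sentence becomes "more protein, less of it exposed."

Could a higher T just be stickiness? Permeabilized cells bind antibody nonspecifically, so I'll titrate on unstimulated Jurkat cells first. The biology rests on few donors and this staining scheme needs validating, so I'll also freeze whole-cell lysates and see whether a blot agrees.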